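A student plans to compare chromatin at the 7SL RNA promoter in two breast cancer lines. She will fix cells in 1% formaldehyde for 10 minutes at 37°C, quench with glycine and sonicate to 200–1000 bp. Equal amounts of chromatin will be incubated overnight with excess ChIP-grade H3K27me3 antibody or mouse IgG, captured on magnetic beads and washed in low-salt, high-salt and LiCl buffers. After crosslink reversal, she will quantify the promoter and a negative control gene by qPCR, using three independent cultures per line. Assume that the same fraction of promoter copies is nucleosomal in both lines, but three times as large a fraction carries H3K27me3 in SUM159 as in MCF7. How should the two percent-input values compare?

Let's write percent input as the fraction of promoter copies carrying the mark, multiplied by the efficiency of recovering a marked copy, plus background. Promoter copy number cancels because each line is divided by its own input. Nucleosome occupancy is equal by assumption, so we only need to ask whether recovery or background distorts the ratio.

Could the antibody run out? It has to bind H3K27me3 across the whole genome, which may differ between the lines. As a rough estimate, 5 µg of chromatin DNA contains 40 pmol of nucleosomes, of which perhaps 4 to 8 pmol are marked. Against that, 5 µg of antibody supplies about 65 pmol of binding sites. With the stated excess, enough beads and overnight binding, we expect similar recovery in both lines. Fixation and washing will lose material, but a common loss cancels in the ratio.

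Could nonspecific capture swamp the signal? Suppose, for illustration, that specific recovery is 0.5% in MCF7 and 1.5% in SUM159. A background of roughly 0.05%, reasonable after these washes, gives us 1.55 divided by 0.55, or 2.8. To pull the ratio down to two, background would have to equal the whole specific MCF7 signal, which should be evident from the IgG and negative gene. IgG cannot reveal recognition of another histone mark, but that mark would have to contribute comparably to H3K27me3 itself. With a ChIP-grade antibody, we have no particular reason to expect that.

We should therefore expect the SUM159 percent input to be about three times the MCF7 value, or slightly less before background subtraction. The absolute values will understate the fraction of marked copies because recovery is incomplete, and with fragments of 200 to 1000 bp they describe the promoter together with its immediate neighbourhood.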